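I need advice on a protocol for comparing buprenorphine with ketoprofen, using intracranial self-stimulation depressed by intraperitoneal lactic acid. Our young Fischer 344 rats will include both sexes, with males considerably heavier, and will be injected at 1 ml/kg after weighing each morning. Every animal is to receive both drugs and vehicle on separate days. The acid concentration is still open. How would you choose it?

Body size is what most people would query, but dosing per kilogram already allows for it.

Equal exposure, however, is still no guarantee of equal effect. Groups can differ in responsiveness while behaving identically beforehand, so any common setting may undertest one or disable the other. You could then mistake a harsher challenge in females for poorer analgesia, and lose their remaining sessions too.

In Fischer rats, 1.8% in females can lower maximal rate about as much as 5.4% in males. A lone 5.4% injection can bring females close to zero and leave them short of baseline two weeks later, though data on this are few. There's no known explanation, and the literature is divided, so measure it yourself.

Choose by effect. Titrate upward in a few rats of each sex, excluding 5.4% for females, until both show a similar, partial fall in maximal rate. Compare the drugs within sex at those strengths, waiting each time for the rat's original baseline to return.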